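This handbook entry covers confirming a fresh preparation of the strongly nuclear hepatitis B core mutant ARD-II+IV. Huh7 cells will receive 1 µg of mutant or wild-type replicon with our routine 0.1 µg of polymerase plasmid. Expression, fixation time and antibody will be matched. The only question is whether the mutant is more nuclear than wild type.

The task is simply to rank a strong phenotype against wild type. Added polymerase reportedly tends to reduce nuclear scores, which matters for exact percentages or subtle mutants. This ranking holds with or without helper, so one setting suffices.

1. Transfect both constructs at the routine dose, to keep them comparable.
2. Score coded coverslips, so expectations cannot influence the calls.
3. Compare mainly nuclear fractions across independent transfections, since wild type can also show nuclear core.

Accept the preparation if it consistently ranks above wild type.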